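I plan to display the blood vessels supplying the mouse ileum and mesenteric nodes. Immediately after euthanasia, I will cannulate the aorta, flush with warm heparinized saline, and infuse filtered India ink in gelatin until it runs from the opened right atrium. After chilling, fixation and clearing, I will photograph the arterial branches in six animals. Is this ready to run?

Best answer: You will be inferring connections from where a pigment ends up, so ask how it gets there. If tissue has to take up a marker, an unstained vessel may only mean that the marker never entered it.

That is a real trap in this organ. India ink or graphite placed under the serosa sits there without visibly entering lymphatics, so the draining node is missed. For that job, people use 10 µl of Chinese calligraphy ink, which reaches the node in seconds, though the reason for the difference is untested.

Your plan has no uptake step. The cannula puts ink inside the very vessels you want to see, and syringe pressure carries it along them. Run it as written, with the India ink.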